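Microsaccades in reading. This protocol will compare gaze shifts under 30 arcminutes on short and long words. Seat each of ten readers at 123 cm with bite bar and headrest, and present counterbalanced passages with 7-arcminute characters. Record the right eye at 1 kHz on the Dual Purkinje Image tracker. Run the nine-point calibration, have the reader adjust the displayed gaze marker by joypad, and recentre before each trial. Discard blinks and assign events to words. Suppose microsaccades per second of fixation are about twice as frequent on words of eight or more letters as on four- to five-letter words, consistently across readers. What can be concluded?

I'll picture what the reader's eye encounters. With 7-arcminute characters, a short word spans 28 to 35 arcminutes and a long one at least 56. Landing on a short word, I can usually take it in and move on. Landing near the start of a long one, I often need another look a few letters along. Because the rate is per second of fixation, simply spending longer there cannot explain the doubling.

Could my head settle on the bite bar, or the calibration slip, enough to put events on the wrong word? Amplitude is a difference between two positions, so a steady offset leaves detection intact. Word assignment does depend on absolute position, but joypad refinement and recentring before each trial should keep errors to roughly a few arcminutes, less than a character. That could misplace some events at word boundaries. To create a twofold effect, it would have to move a large share of them selectively onto long words in reader after reader. I would expect it mostly to blur the difference.

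I also wonder what these movements are from the reader's side. Thirty arcminutes is about four characters here, so an ordinary refixation within a word counts as a microsaccade, and long words offer more room for one. That could account for much of the effect. It doesn't make the measurement wrong, since the protocol defines events by size, but it limits any claim about a special mechanism.

I would conclude that gaze shifts under 30 arcminutes really do occur about twice as often per second on long words under these conditions. Their occurrence is tied to the text, most plausibly as small refixations. The result alone doesn't show that they improve recognition, or separate word length from related properties such as word frequency.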